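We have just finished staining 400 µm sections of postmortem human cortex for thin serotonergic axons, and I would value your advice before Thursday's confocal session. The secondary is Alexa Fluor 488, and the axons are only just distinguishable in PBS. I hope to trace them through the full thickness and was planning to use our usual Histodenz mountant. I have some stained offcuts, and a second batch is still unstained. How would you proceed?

The change that matters most is reducing the Histodenz. It is iohexol, and like related iodinated contrast agents it makes xanthene dyes, including Alexa Fluor 488, less bright. The effect increases with concentration, so a standard RIMS mountant at 80-88% w/v could hide your axons. OPTIClear needs just 32%, because other ingredients supply the missing refractive index.

Today, prepare 10 mL in water from 2.0 g N-methylglucamine, 3.2 g iohexol and 2.05 mL 2,2'-thiodiethanol, setting pH 7-8 with hydrochloric acid before the final dilution.

Tomorrow, test both mountants on separate offcuts, since the size of the loss needs measuring. Express background-corrected surface axon intensity as a fraction of its PBS value at matching settings. Expect some dimming in both, and keep the brighter one provided it shows axons at 400 µm.

On Thursday, rock all washed sections in three or more volumes for six hours at 37 °C. Image promptly in that solution, then transfer them back to PBS.

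For the unstained batch, consider the non-xanthene Alexa Fluor 647, which also escapes much cortical autofluorescence.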